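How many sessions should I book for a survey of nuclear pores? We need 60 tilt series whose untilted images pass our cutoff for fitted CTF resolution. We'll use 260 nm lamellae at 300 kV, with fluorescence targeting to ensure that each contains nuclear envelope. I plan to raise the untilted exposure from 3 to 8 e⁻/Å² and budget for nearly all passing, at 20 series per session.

Missing the nucleus is the usual scheduling risk, but your targeting covers it. The weak assumption is that a brighter measurement through a thick object will also be a sharper one. Brightness helps when random fluctuations hide detail. It does little when signals from the front and back have already cancelled that detail.

Your lamellae span a range of defocus, which probably suppresses the outer Thon rings in this way. Expect roughly the pass rate you would get at 3 e⁻/Å², so three sessions could leave you well short.

Across about 1–9 e⁻/Å², extra dose improves the confidence score of an untilted lamella image and leaves its fitted resolution about where it was. Thickness is the better predictor, so schedule a trial of thinner milling first. Plot fitted resolution against local thickness for your existing series, using the image at zero tilt relative to the lamella, and read off the thickness that meets your cutoff. Mill a pilot batch to that, and measure both thickness and pass rate, since the plot shows only a correlation. Then book from that rate: if half pass, you need 120 series, or six sessions.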